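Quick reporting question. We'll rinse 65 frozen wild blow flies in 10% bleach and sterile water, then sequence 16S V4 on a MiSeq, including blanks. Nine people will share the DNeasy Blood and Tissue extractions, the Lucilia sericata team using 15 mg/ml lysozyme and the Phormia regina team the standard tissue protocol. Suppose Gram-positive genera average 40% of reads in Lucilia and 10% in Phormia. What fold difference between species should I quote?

Dividing 40 by 10 gives four, but I need to follow the DNA from fly to read before attributing that to species. Freezing and bleaching are shared, so I have no particular reason to expect a large species bias there. At lysis, the paths split. Lysozyme digests the thick peptidoglycan of many Gram-positive bacteria, whereas the standard tissue protocol relies on detergent and proteinase K, which open these cells less efficiently. DNA in unopened cells is discarded with the debris and never reaches PCR. Gram-negative cells open readily either way, so the Phormia profiles will be selectively depleted of Gram-positive reads.

How large would that bias need to be? The ratio of Gram-positive to other reads is 40:60 in Lucilia and 10:90 in Phormia, a sixfold difference. A sixfold change in relative recovery would therefore explain everything, even with identical communities. Severalfold effects are plausible for tough-walled genera such as Staphylococcus and Enterococcus. Because protocol coincides completely with species, I cannot separate them statistically.

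I also wonder about having nine people extract. Individual variation with one kit should be much smaller than a 30-point shift, and contamination on that scale should be evident in the blanks. Clean blanks, however, say nothing about cells that failed to lyse.

I would not quote any fold difference between species from this design. I could only report 40% and 10% as results from different extraction methods. Since the extractions are still ahead, I would use one protocol for every fly, with lysozyme and ideally bead beating, spread both species across operators, and include a whole-cell mock community. The species gap will probably shrink and could disappear.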